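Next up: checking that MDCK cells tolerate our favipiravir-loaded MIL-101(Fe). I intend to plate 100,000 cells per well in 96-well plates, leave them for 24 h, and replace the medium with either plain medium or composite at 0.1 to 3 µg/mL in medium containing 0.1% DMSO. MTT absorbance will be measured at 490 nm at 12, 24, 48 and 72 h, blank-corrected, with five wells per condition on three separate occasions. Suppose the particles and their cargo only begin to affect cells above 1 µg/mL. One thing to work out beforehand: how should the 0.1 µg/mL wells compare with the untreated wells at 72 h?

Let's list what the treated wells receive that the controls don't, starting with the particles. At 0.1 µg/mL in an assumed 100 µL, we have 10 ng of composite per well, giving roughly 0.4 µM iron at most. The framework can absorb light, bind dye and take part in redox chemistry, and medium phosphate can break it down. But we make micrograms of formazan, hundreds of times the particle mass, so optical or chemical interference should be negligible. Released linker and favipiravir are also submicromolar, and we have assumed no cellular effect at this dose.

Next comes DMSO, which our plain medium lacks. It can alter MDCK growth and differentiation, but generally at around 1% or more. At 0.1%, we would expect a shift of a few percent at most.

Then we have the plate and the medium. Our seeding gives roughly 300,000 cells per square centimetre, so the monolayer will be confluent before dosing. By 72 h, the medium may be depleted and acidic, and the MTT signal may have plateaued. Both groups share those conditions and the same medium change, so crowding reduces our sensitivity without creating a difference. Reading at 490 nm likewise affects both equally.

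We should therefore expect the 0.1 µg/mL wells to match the untreated wells at 72 h, at about 100% viability within ordinary scatter. A DMSO-only control would tidy up the comparison, and we would want roughly 5,000 to 10,000 cells per well if we also need to detect slowed growth at higher doses.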